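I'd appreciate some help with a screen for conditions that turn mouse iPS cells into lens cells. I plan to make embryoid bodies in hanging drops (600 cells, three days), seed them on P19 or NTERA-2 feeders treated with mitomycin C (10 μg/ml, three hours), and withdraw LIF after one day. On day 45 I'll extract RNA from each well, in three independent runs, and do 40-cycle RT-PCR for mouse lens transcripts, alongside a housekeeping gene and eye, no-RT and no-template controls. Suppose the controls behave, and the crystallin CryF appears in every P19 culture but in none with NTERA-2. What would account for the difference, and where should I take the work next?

Your two arms differ in more than their ability to induce lens. P19 is a mouse embryonal carcinoma line, whereas NTERA-2 is human. Because you extract the whole well, mouse primers can read both iPS and feeder transcripts in the P19 arm, but generally only iPS transcripts in the NTERA-2 arm. The feeder background therefore doesn't cancel. P19 is also pluripotent, so low-level crystallin expression, either at baseline or after weeks of crowded culture, is quite plausible.

Would enough feeder RNA remain at day 45? Mitomycin C stops division without stopping transcription. Many cells will die, but some can persist, and any that escape arrest have six weeks to expand. Forty cycles can detect a handful of transcripts, so very few would be needed. None of your controls addresses this: eye RNA shows that the assay works, the negatives exclude DNA and reagent contamination, and the housekeeping gene doesn't identify whose RNA you have.

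P19 could really be inducing lens differentiation, but one crystallin band is weak evidence for that. Its appearance in every well with mouse feeders and none with human feeders is just what feeder background would produce. Real lens differentiation should bring a wider programme, including alphaA-crystallin, beta-crystallins and Mip.

My leading explanation is that the CryF comes from the P19 cells themselves, so I wouldn't yet select P19 as the better condition. First run the same PCR on P19 alone, both fresh and mitomycin-treated, with the treated cells carried through 45 days in the same medium. Include iPS cells without feeders, and check whether the primers recognise the human sequence. A band from P19 alone disqualifies CryF as your bulk readout. Even if it is absent, assign the signal to the iPS cells by sorting marked cells, using a strain-specific transcript variant, or staining crystallins in labelled iPS derivatives, before optimising further.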